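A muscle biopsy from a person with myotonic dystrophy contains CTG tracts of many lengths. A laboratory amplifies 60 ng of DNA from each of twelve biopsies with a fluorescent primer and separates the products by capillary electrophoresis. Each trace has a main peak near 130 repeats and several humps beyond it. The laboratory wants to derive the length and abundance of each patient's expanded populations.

Suppose N copies enter the tube, a fraction e amplifies, and a hump holds share f. That hump descends from about Nef molecules, so its coefficient of variation is roughly 1/√(Nef). For N = 10,000 and f = 0.04, this is 5% if everything amplifies, but 50% if one template in a hundred does. Chance could then create humps.

Such sparse amplification is unproven, and DNA mass cannot reveal e, so the scatter must be measured. Run at least three to five independent PCRs per biopsy, and report each hump's mean position and height, their standard deviations, and how many reactions contained it.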